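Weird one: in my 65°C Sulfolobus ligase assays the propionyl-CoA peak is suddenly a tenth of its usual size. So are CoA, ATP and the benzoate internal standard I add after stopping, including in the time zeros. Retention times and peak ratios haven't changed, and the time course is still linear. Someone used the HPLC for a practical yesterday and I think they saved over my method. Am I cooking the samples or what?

No, this looks like a smaller injection volume in the overwritten method, perhaps 2 µL instead of 20. The benzoate and time zeros never went through the incubation, so heat can't explain everything shrinking equally.

Open an older data file, which usually stores its acquisition settings, and compare the injection volume with both the current method and the sequence table. Restore it and reinject a standard or a sample with a known area. If the volume matches, check detector output scaling or attenuation. A wavelength change is unlikely, as it would alter the peak ratios.

If the settings all agree, ask whether the loop or flow cell was swapped, then purge the injector and check needle depth. Weighing a vial of water before and after several injections will show what it really draws, at 1 mg per µL.

Your existing runs should still be usable as ratios to benzoate, provided the smallest peaks are at least ten times the noise. Just don't apply an old calibration based on absolute areas. Save the restored method under a new name, with a read-only copy out of the next practical's reach.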